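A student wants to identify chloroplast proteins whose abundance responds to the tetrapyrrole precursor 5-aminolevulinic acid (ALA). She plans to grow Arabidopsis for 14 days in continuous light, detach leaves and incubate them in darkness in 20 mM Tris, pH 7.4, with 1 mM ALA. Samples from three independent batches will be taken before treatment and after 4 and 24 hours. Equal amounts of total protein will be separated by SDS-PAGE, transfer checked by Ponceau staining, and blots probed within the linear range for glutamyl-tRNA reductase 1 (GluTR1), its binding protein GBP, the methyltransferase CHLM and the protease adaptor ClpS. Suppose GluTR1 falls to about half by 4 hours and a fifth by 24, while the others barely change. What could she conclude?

The loss of GluTR1 looks selective. Equal loading, linear detection and three stable proteins argue against a blotting artefact or a general breakdown of chloroplasts.

However, every treated leaf was also detached, placed in buffer and moved from continuous light into darkness, and the only reference is the starting sample. Could those changes alone lower GluTR1 this much? They plausibly could. GluTR1 controls entry into tetrapyrrole synthesis, its expression is promoted by light, and it is degraded by the Clp protease in darkness. Hours without light could therefore deplete it while longer-lived proteins persist, so the stable proteins do not exclude this explanation. ALA might also accelerate degradation through heme feedback, but both mechanisms predict a fall.

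She needs leaves from the same batches incubated in darkness in pH-matched buffer without ALA, sampled at 4 and 24 hours. Only an additional loss with ALA would demonstrate a response to it.

For now, she can conclude that GluTR1 declines selectively during the incubation, but not that ALA causes the decline.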